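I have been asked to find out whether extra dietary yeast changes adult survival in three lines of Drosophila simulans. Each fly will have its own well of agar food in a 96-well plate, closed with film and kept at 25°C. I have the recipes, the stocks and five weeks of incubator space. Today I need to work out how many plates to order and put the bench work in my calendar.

The usual plan would be weekly replacement, with bigger wells against drying, but sealed wells tend to get too wet. Condensed droplets appear to kill flies, some lines more readily than others, which would muddle my diet comparison. Bigger wells are no remedy and may harm old flies.

I'll keep the 96-well format and order enough to move every fly each Monday, Wednesday and Friday. The evidence is thin and comes from melanogaster males, so before relaxing that schedule I'd compare it with weekly changes for all five weeks, in every line and sex.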